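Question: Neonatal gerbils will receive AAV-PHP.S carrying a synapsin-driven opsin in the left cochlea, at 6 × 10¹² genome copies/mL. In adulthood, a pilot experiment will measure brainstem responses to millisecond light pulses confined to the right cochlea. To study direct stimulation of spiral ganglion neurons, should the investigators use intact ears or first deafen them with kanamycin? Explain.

Model answer: The design appears to let a promoter define which cells respond. That misleads when a new setting contains other cells that also express the construct, since their activity is assigned to the target. In an injected neonatal cochlea, most inner hair cells can express this vector, possibly owing to high local dose. There, one would count them in 220 µm sections perpendicular to the modiolus and test their contribution by ablation.

Here, though, the injection is on the left and the light on the right. At this age and titre, the opposite gerbil ear shows labelled neurons without labelled inner hair cells, although the evidence is limited. Ablation would therefore remove no expected source of opsin responses. The investigators should run the pilot in intact right ears and interpret it as neuronal stimulation.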